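Lactate dehydrogenase spilling from intestinal cells marks damaged membranes. Today I read that a plant extract can cause this leak at low doses but hardly at all at the highest, possibly because its harmful components precipitate. The dose on the label needn't be what the cells experience.

I also read that folded proteins can pass for unfolded in NMR, because aggregation broadens their core signals until they disappear. Spreading the molecules out can restore the peaks. Both readouts understate what is there when the material is crowded.

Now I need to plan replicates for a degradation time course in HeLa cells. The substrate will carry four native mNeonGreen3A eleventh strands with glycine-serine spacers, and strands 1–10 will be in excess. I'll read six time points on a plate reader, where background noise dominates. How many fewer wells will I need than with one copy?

That calculation depends on four tethered, partly greasy units each contributing fully. Such units often bunch up and stop counting. My nominal dose is four strands, but the effective dose is however many remain free to complement. For this strand, four native copies give about 1.3 times one, probably owing to self-association. With fixed noise, required wells scale inversely with signal squared, so I'd be assuming a sixteenfold saving and getting less than twofold.

Replicate numbers must wait for a better tag, as no dilution separates linked repeats. I'll trim the last aspartate and two methionines from each, then screen one or two added terminal aspartates, with or without tyrosine 12. I'll test them as arrays against the native array and a single tag, and calculate wells from the winner's measured signal, provisionally a bit over double.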